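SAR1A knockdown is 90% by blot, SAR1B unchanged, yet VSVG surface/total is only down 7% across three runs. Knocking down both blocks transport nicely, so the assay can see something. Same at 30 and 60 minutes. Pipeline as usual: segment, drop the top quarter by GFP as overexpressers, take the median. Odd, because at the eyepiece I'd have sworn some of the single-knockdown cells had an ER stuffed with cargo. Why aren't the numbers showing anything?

I suspect your pipeline is discarding the affected cells. SAR1B can probably handle a modest cargo load alone, so losing SAR1A would show mainly in the brightest quarter, which you drop. The double knockdown still shows because it blocks transport even at ordinary loads.

You can test this on the images you already have. Turn off the filter, keep all healthy, unsaturated GFP-positive cells, including those without surface signal, and plot background-corrected surface/total against total GFP. Overlay control and SAR1A knockdown for each run, then see where the cells with a stuffed ER fall.

- If the curves separate as GFP rises, SAR1A probably becomes limiting at high load. Report low, medium and high expressers separately, since pooling dilutes the defect even with the filter off. Start by calling the top fifth of controls high, and apply the same GFP boundaries to both conditions within each run. Aim for at least 50 to 100 cells per bin, condition and run, compare knockdown/control ratios of medians across runs, and check that the result survives moving the cutoff.
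- If there is a low-ratio subpopulation across expression levels, the median is hiding it. Report the fraction of cells below a threshold set from controls, such as their fifth percentile, and co-stain for SAR1 if you can to check for uneven depletion.
- If the stuffed cells are missing or badly outlined, segmentation is losing them. Use masks from an independent whole-cell stain, and check for saturated GFP pixels, which distort the ratio.
- If equally bright controls look just as stuffed and transport just as poorly, you saw ordinary overexpression, and SAR1B is probably covering for SAR1A throughout.

For the next run, titrate the VSVG plasmid upward if bright cells are scarce, and add a 10 to 15 minute point scored for Golgi arrival, which reads ER exit more directly than surface staining. Have someone score ER retention blind, too. If a defect emerges, fix the new analysis rules before repeating, with high expressers as the main comparison, and confirm it with a second siRNA or a rescue using siRNA-resistant SAR1A. A defect at high load doesn't establish one for endogenous cargo.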